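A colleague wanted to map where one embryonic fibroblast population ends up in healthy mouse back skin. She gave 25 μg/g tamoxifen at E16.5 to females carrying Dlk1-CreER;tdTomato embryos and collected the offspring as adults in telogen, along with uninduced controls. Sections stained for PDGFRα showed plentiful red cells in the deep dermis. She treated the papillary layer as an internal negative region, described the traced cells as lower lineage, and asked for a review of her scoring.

The thing to check before accepting a dermal layer as negative is which driver was induced. Trouble arises with Lrig1-CreER, which marks mainly arrector pili and dermal papilla when induction is sparse. Induced efficiently at E16.5, it labels papillary dermis, abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, so the opposite layer is no longer a valid negative region.

These mice carry Dlk1-CreER. Its E16.5 label is expected to remain in the lower dermis of unperturbed adult telogen skin, which is the tissue she collected. Her reading is appropriate, and she can complete the ordinary scoring as follows.

1. Confirm telogen from follicle morphology in every animal.
2. Set the red threshold using reporter-free background, and inspect the uninduced controls at the same settings for leaky recombination.
3. Outline papillary dermis, reticular dermis and the adipocyte layer with the red channel hidden. Keep follicle-associated cells apart from fibroblasts between follicles.
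4. Within each compartment, divide the number of tdTomato+ PDGFRα+ cells by the total number of PDGFRα+ cells. Tally mature adipocytes separately from the stromal cells beside them.
5. Confirm the identity of deep labelled fibroblasts with Sca1. Dlk1 protein is no longer expressed at this age, although the inherited reporter remains on.
6. Report one fraction per compartment per mouse, including the papillary value, and summarise across mice.

She should expect the papillary fraction to sit near background. Unlabelled cells in the deep dermis need no special explanation, because inducible recombination seldom reaches every target cell. Nothing in this design calls for widening the expected territory or adding another driver. The papillary layer can stay as her internal negative region, and the figure can describe the red cells as descendants of the embryonic lower lineage.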